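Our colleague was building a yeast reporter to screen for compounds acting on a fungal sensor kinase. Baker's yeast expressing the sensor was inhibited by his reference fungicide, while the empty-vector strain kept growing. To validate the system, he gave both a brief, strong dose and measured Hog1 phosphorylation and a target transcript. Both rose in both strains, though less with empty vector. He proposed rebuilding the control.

The control may be sound. He assumed that cells which survive a drug will also fail to signal, but those outcomes can separate. A large excess may feed into the pathway without the sensor and obscure a dependence that is clear at lower concentrations.

Before rebuilding anything, he should find the IC90, the concentration reducing growth of the sensor-bearing strain by 90%, and express his original dose as a multiple of it. He should then repeat both measurements in both strains with vehicle and approximately one, ten and a hundred times that value, holding medium, culture age and exposure constant. Each sample needs comparing with its own vehicle control and with the untreated sensor-bearing strain, since resting activity may differ.

The deciding doses are the lowest that convincingly activate the sensor-bearing cells. If empty-vector cells stay flat there but respond to salt shock, their pathway works and the drug response requires the sensor in that range. Whether this yeast offers such a window has to be tested, and each screening hit will need its own titration.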